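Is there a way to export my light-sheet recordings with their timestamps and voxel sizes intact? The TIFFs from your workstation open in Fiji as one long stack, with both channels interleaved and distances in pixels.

Usually, yes. The best route is to open the original acquisition file in Fiji with the Bio-Formats Importer, choosing Hyperstack and ticking Display OME-XML metadata. Use a virtual stack for large recordings. Check the voxel sizes and look for DeltaT entries, which hold the time of each plane.

For a portable copy, export as OME-TIFF from the acquisition software if it offers that, or convert the original with the Bio-Formats bfconvert tool. Try the importer on your existing TIFFs too, since dragging them into Fiji can bypass their metadata.

If you only have plain TIFFs, you can rebuild them:

- Run Stack to Hyperstack and enter two channels plus your slice and time point counts. The default xyczt order suits channels that alternate every image, and the three counts must multiply to the stack length.
- In Image Properties, enter the pixel size, z step and frame interval from the acquisition log. Pixel size is camera pixel pitch times binning, divided by total magnification.
- Scroll through z and time to check the order, then save as TIFF. The macro recorder lets you repeat this across a folder.

A typed interval assumes even spacing and won't restore true timestamps, so copy the originals and any accompanying XML or text files off the workstation before they are cleared.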